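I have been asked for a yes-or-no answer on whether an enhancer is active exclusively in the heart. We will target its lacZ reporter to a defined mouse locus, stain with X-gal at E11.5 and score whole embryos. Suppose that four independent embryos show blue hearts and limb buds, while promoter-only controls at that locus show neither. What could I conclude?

A leaky promoter would be the natural objection, but the blank controls answer it.

I would also be judging exclusivity from a surface view, where stain in a dark organ can go unseen beside a vivid neighbour. That is probably why liver activity sometimes passes unnoticed beneath the heart, and why a heart-only verdict would need sections prepared without xylene.

For that to mislead me, though, my answer would have to depend on the liver being negative. Reproducible limb staining already puts activity outside the heart. The liver may be stained too, but another active organ couldn't restore exclusivity. I would answer no from the whole mounts, and submit the photographs with the positive/scorable counts.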